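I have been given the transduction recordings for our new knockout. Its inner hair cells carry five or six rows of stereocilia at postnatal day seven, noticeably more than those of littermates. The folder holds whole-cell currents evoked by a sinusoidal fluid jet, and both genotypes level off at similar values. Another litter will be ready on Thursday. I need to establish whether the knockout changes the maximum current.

I can't trust that plateau. Crowded rows may go understimulated, yet blowing harder could split them. In both genotypes, I'll keep a safe amplitude and deliver a burst, a step toward the tallest row, then an identical burst. I'll start the step near a quarter of peak drive, increasing it until the second response stops growing while the bundle stays cohesive. Then I'll divide the second peak-to-peak current by the first. A ratio above one suggests missed current. Evidence for this approach is thin, so I'll also run pairs without the step.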